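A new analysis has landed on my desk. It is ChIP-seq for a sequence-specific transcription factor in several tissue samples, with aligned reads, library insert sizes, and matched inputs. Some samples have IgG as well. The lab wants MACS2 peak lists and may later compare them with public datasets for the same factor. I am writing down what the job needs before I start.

I should call peaks both with and without each control, at one fixed fragment length, and trust added peaks only after inspecting them. It is tempting to assume that a control can only remove calls. In fact, it replaces the local background that MACS2 would have taken from 10 kb of surrounding ChIP. If the control runs low where the ChIP background runs high, ordinary noise can pass.

First I will set `--nomodel --extsize` to the measured insert size, since a bad automatic estimate can shift the count severalfold by itself. Then I will run at `-q 0.05` with input, with any IgG, and with no `-c`, leaving the other options alone and stripping blacklisted regions from every result.

Next come counts and overlaps. Several times more peaks with a control would worry me. I will rerun at `-q 0.01` and, if the tissue is human, at genome sizes of 2.45 and 2.7 billion bases. Big swings would mean that many calls sit near the threshold.

Most of my attention belongs on the peaks unique to each run, kept apart from the shared ones so that strong sites cannot mask them. For each group, I will ask whether summits rise clearly above the neighboring ChIP coverage, and whether the motif is more common than in matched random regions. If a control mostly brings in flat peaks with few motifs, I will take the no-control list and drop sites where the control has an obvious pileup. If it mostly clears artifacts or finds convincing sites, I will keep it.

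Finally, I will check known targets and record every run's count. Should some public datasets lack controls, I will start that comparison with no control for any sample, a fixed fragment length, Q ≤ 0.05, and one genome size per species. The evidence here is too slight to justify dropping inputs by habit, so these checks have to decide.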